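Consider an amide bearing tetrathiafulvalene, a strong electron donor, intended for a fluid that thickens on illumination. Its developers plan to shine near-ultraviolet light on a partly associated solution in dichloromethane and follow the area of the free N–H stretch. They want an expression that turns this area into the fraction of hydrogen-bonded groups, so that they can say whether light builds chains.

A hasty result would credit hydrogen bonds with every bit of missing absorbance, including any removed by oxidation.

Let A₀ be the free N–H area for fully dissociated neutral molecules at the working concentration and path length. If a fraction b is bonded, the Beer–Lambert law gives A = A₀(1 − b). If oxidation removes a further fraction x of the original signal, then

A = A₀(1 − b − x), so α = 1 − A/A₀ = b + x.

Since x is not negative, b ≤ α.

A radical count cannot stand in for x. Alkyl triarylamine trisamides illuminated in chloroform lose far more absorbance than their few percent of detected radicals would suggest. Each radical might affect several neutral molecules, or EPR might miss some of the reacted material.

Whether this donor behaves similarly needs checking. Illuminate half a solution, then promptly take FTIR and UV-Vis-NIR spectra of both halves, matched in age and temperature. Look for its oxidation bands, using a chemically oxidised portion to help locate them.

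If they are absent and ordinary stack bands grow to match the loss, take b = α. If they accompany the loss, report b ≤ α and require structural evidence before announcing chains.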